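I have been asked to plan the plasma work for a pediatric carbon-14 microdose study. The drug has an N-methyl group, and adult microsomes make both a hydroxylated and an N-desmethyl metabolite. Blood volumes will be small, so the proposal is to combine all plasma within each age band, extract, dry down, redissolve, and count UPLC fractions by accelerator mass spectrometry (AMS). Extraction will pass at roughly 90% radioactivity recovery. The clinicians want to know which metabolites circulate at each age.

A radioprofile is made from whatever label gets through extraction, drying and redissolving, in whatever chemical form it has by then. Recovery says nothing about that form, and an unrecovered tenth can hold an entire metabolite. With ribociclib, an unstable hydroxylated metabolite can be missing at that recovery while LC-MS detects it in fresh plasma. I should be ready for the same with our drug, or I could mistake a missing peak for an immature pathway.

I would rank destruction or removal somewhere in the long preparation as the leading explanation for such a gap, ahead of the metabolite surviving at a level that AMS-guided fraction picking overlooks. If it is lost, it might turn into the N-desmethyl metabolite, as N-hydroxymethyl compounds can by releasing formaldehyde, or it might just stay with the unrecovered material.

First, then, I must keep some plasma out of the pools, frozen and untouched. Next I will compare each band's profile with the microsomal metabolites and pursue any that are absent.

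I can test the preparation without using the children's samples. I will spike blank plasma with microsomal incubate and divide it between one cold protein precipitation, with no evaporation, and the whole procedure. Replicates of both will go on the same LC-MS, where I will measure the hydroxylated and N-desmethyl metabolites relative to parent. A lower hydroxylated ratio after the whole procedure shows preparation loss, and a corresponding N-desmethyl gain points to conversion. Without that gain, I have no grounds to alter the N-desmethyl result.

Then I will try LC-MS on freshly thawed reserves, with the quick precipitation if it keeps the metabolite intact. Microdose concentrations may be too low for the instrument, so a blank there needs a sensitivity check. A detection means circulating but unquantified, pending a calibrated assay with stability controls.

Unless I show survival through storage and preparation and exclude overlapping peaks, I will report a gap as "not detected in processed extracts" and draw no conclusion about age from it.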